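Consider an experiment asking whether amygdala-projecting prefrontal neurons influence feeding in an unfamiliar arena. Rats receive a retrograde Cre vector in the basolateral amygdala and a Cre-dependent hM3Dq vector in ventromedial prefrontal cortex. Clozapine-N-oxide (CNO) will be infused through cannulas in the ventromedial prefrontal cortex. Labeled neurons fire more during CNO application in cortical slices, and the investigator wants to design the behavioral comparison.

The interpretation of a chemogenetic experiment depends on where the drug meets the receptor. When CNO is applied to axon terminals in a target region, hM3Dq can reduce evoked transmission. Evidence for that effect is narrow and inconsistent across laboratories, so investigators using terminal delivery should check its direction by recording evoked synaptic currents before and during CNO.

Here the cannulas deliver CNO to the cell bodies in the cortex. The concern about terminal application does not arise, and the increased firing supplies the appropriate validation. The investigator can proceed with an ordinary activation experiment.

Assign rats to four groups by crossing hM3Dq or a control vector with CNO or vehicle. Score latency to feed without knowledge of group, and test the interaction between receptor and drug. Measure locomotion and home-cage intake, then confirm expression and cannula placement. Describe any effect as a consequence of activating amygdala-projecting prefrontal neurons, bearing in mind that these cells may also send collaterals to other regions.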